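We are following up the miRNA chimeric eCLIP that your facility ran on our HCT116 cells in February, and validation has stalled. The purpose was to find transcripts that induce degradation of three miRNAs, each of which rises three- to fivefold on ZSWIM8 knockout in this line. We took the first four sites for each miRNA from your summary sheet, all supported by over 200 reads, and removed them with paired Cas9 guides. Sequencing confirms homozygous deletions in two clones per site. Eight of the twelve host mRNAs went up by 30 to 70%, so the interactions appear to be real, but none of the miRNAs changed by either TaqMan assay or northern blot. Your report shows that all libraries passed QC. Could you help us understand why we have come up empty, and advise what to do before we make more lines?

Most likely, the sites you deleted are ordinary miRNA targets. If you took the four with the most reads, you selected for expression, binding and ligation efficiency, and a 30 to 70% mRNA increase is just what losing normal repression produces. Degradation usually depends on extensive 3' pairing, so triggers can have many reads or few. Passing QC says nothing about that distinction.

I would pause new lines and proceed as follows.

1. Re-rank the complete chimera lists, including sites with few reads, and extend short fragments with reference sequence before folding. Require a perfect seed match, at most seven consecutive mismatches after it, and six or more consecutive pairs within the miRNA's last 13 nucleotides. Keep sites in UTRs and noncoding RNAs with both paired segments conserved (positive phyloP). Sort by predicted binding energy of the miRNA's 3' region alone, most negative first. Counts are more informative in some systems, so check that this ranking recovers a known trigger, such as CYRANO for miR-7.

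2. Score your twelve deleted sites the same way, which is the quickest test of this explanation. If most lack 3' pairing, selection was the problem. Any that pair well could be redundant triggers and merit combined knockdown. Check published triggers for your miRNAs too.

3. If February's samples were wild type only, consider a comparison with your ZSWIM8 knockout, ideally in triplicate. Trigger chimeras may become enriched relative to that miRNA's total chimeras, though they can remain scarce. Also confirm that passenger strands and precursors stay level in the knockout, to exclude increased production.

4. Screen five to ten candidates per miRNA, starting with the top three, by CRISPRi with two guides or two independent siRNAs, measuring the miRNA after 72 to 96 hours. Expect most to fail. A true hit should raise it, but not its passenger strand, in wild-type cells and have no effect in the knockout. Combine knockdowns if effects are partial.

5. Delete the sites of any hits in Cas9 pools, and clone only those that raise the miRNA. Then confirm by rescue with the wild-type site against a 3' pairing mutant.

If nothing emerges, relax the conservation and pairing filters and search all HCT116-expressed transcripts, including coding regions, since chimera capture is incomplete. Keep your existing clones, which make useful specificity controls.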